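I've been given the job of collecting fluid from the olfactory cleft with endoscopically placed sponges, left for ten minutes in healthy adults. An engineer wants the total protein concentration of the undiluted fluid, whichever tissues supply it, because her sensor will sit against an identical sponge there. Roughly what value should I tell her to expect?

This resembles sampling in which a device's position is taken as proof of a fluid's source. That misleads when protein from nearby tissue is counted as the target tissue's own. Cleft sponges probably gather largely respiratory mucus, which is why Bowman's gland work favours a head-down lavage.

But she needs the native concentration of whatever the sponge absorbs, and makes no claim about glands. Sponges suit that purpose, while saline would dilute the very quantity she wants.

I'll tell her to expect something on the order of 10 mg/mL, varying between people. I'll collect as planned, spin out the fluid, and dilute a measured portion into the protein assay's range.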